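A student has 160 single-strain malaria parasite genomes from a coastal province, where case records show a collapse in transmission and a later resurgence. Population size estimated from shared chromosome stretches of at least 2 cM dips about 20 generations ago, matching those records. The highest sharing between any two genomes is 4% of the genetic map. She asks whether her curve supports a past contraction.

An ancestor g generations back separates two genomes by 2g meioses, each averaging one crossover per 100 cM. Segments therefore average 100/(2g) = 50/g cM.

Segments younger than 1.5 generations are thus long and survive higher cutoffs, which degrade older estimates. Even accurately called, they can deepen IBDNe dips near generation 20. Removing them helps greatly in simulations but is difficult in field samples. Labs' findings vary, so check by simulation when relatives occur.

Immediate relatives typically share a quarter or more, however, and her maximum is 4%. She should keep her analysis and report the independently supported contraction.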